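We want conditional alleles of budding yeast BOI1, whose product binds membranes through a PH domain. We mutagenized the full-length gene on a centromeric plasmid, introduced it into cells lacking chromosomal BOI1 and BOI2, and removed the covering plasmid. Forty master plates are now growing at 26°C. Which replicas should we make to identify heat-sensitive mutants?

A colony grows when its protein's remaining function, plus any cellular compensation, exceeds a threshold. Heat lowers the first term but can raise the second, so their sum can dip and recover. Full-length boi1 mutants can therefore fail at 35°C yet grow at 37°C, possibly because extra PI(4,5)P2 supports the weakened PH domain. A 37°C screen discards these mutants, and hotter plates may not help. Replicate at measured temperatures of 26°C, 35°C and 37°C, score after two days, and let 35°C decide. Keep the alleles on plasmids, since integration has failed to yield them.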